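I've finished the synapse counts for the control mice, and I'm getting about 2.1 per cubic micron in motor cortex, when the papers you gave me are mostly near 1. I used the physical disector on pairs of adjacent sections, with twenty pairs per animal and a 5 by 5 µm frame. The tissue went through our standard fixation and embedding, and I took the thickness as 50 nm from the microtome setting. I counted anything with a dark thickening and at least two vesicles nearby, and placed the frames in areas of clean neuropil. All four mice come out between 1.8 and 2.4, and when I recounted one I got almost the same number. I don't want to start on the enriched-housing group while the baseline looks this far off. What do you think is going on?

My best bet is that you're underestimating the volume sampled, with frame placement adding to the excess. Your recount and the agreement between mice point to a systematic error, and you can probably rescue most of the work.

1. The sections may be thicker than 50 nm. The setting is only nominal, and a true 70 nm would bring 2.1 down to 1.5. Find several small, upright folds in your sections and take half their narrowest width as the thickness. Grey to silver sections fit 50 to 60 nm, while gold suggests 90 nm or more.

2. The disector calculation may be off. Count only synapses present in one section and absent from the other, excluding those touching the two forbidden edges. Your twenty pairs give 25 µm³ counted one way, but 50 µm³ counted both ways. Missing that doubling would explain almost the whole gap.

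3. Choosing clean neuropil raises the density. It excludes cell bodies, vessels and often large dendrites, which the papers may have included. Place frames at fixed intervals from a random start, and use the same exclusions as they did.

4. Your criteria may be generous. Require apposed membranes with a cleft, a postsynaptic density and at least three vesicles. Also check that apparently vanishing synapses aren't just faint or oblique in the second section.

Check the arithmetic first, since it takes minutes, then measure thickness for each animal. Next, have a colleague count one mouse blind, and reimage one with systematic frames. If the density is still near 2, check the magnification against a grating replica and count through a short series of 15 to 20 sections. Compare shrinkage corrections too, as 10% linear shrinkage raises density by 37%.

Before starting the enriched group, code all the samples and aim for 100 to 200 counted synapses per mouse. One-way counting currently gives you only about 50, so counting noise alone could explain your spread.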